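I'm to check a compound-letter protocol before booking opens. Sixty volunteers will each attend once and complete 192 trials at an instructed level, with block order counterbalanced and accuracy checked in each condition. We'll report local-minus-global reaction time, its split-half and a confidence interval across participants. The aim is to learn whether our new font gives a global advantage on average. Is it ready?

The single visit makes me pause, since repeats that share an occasion can disguise something temporary as something permanent. This score can look consistent internally yet retest at 0.3-0.4, probably because a person's state affects both halves. For ranking people on a trait, undirected matching could do better despite a lower split-half.

But we only want the group mean. Volunteers may well swap places next week, and that doesn't matter here. Each brings their own day's fluctuation, which is already in the spread between people and therefore in our interval. The split-half never enters that calculation. I'll approve the protocol as written.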